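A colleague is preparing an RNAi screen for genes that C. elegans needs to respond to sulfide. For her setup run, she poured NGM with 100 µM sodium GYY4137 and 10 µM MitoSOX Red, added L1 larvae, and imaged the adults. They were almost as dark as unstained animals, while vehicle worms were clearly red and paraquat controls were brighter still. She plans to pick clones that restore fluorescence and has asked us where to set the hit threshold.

The treated worms are nearly at background after living on plates that held both reagents. GYY4137 can quench MitoSOX in the plate, so her screening window may reflect a shortage of working probe. Neither the unstained nor the paraquat control would catch this, because neither puts donor with dye.

No threshold should be set until treatment and staining are separated. She should raise worms without dye, wash them three times in M9, and stain them in darkness on donor-free plates with 10 µM MitoSOX, just long enough for a clear vehicle signal. An hour on seeded plates without either reagent then clears the gut. This procedure is unvalidated and needs a pilot.

Because evidence for the quenching is thin, she should first check it without animals, on seeded plates and in buffer containing xanthine and xanthine oxidase. Retained signal is (dye with donor − donor alone) / (dye with vehicle − vehicle alone). A value reliably below one rules out shared plates. The screen is worth starting if a decrease survives separate staining and an independent redox readout agrees.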